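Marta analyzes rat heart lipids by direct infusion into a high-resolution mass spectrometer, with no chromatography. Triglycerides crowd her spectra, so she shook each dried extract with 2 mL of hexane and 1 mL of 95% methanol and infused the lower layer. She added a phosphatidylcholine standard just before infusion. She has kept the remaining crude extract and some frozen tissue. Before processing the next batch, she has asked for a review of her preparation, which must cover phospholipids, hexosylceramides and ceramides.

The change that matters most is to reduce the water in the methanol from 5% to 2%. Ceramides do not simply follow phospholipids. Like cholesterol, they move into hexane as the methanol gets wetter. Compared with anhydrous methanol, Marta should expect to lose more than half her ceramide signal at 5% water and about a quarter at 2%, with no evident protection for shorter chains. The loss happens in the tube, so it applies equally to infusion and chromatography. Her phospholipids and hexosylceramides stay in methanol and will give no warning.

Omitting water allows noticeable fat carryover, whereas 2% already removes most triglycerides and cholesteryl esters. She should proceed as follows.

1. Add class-matched standards, including a deuterated ceramide, to the tissue before extraction. These correct for losses, although they cannot restore sensitivity. Her present standard cannot do either.
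2. Combine dried extract from about 3 mg of tissue with 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water by volume.
3. Vortex three times for 30 seconds each and centrifuge for five minutes.
4. Set the upper hexane aside and dry the lower layer under nitrogen at 30°C.
5. Reconstitute in infusion solvent, diluting less than the crude extract required.

The expected losses rest on limited evidence and may differ in heart. She should partition pooled extract in triplicate at 0%, 2% and 5% water and analyze both layers. Each class's methanol share is f = M/(M + H), where M and H are the methanol and hexane amounts corrected for dilution and response. She should confirm that standards track the native lipids and choose the least water that clears enough fat.

If ceramides remain weak, she can back-extract the hexane with fresh methanol phase and recheck triglyceride carryover. Additional hexane washes should only cost more ceramide.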